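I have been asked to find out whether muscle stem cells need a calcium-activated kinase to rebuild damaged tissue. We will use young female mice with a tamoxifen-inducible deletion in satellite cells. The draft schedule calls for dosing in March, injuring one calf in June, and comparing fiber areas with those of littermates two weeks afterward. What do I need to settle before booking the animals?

Reaching June doesn't guarantee me a protein knockout, since CaMKII can still be present in resting satellite cells three months after tamoxifen. I need recombination and protein measurements from freshly sorted cells, using an untouched leg and a once-repaired leg from each pilot knockout, plus controls.

If deletion or purity is poor, I'll correct that and repeat. If the untouched leg already lacks my kinase, the draft stands. If well-recombined cells lose it only after repair, I'll try two injuries eight weeks apart against one, measuring fibers 14 days after the last.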